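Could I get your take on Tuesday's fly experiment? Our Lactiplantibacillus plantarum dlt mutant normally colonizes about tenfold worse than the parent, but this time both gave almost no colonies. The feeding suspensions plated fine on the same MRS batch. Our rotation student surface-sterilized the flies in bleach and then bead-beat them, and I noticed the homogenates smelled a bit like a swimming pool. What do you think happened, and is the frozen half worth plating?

I think bleach carried over into the homogenates and killed the bacteria once the guts were broken open. The smell and the loss of both strains point that way, and the feeding suspensions clear the MRS and the inocula. Tuesday's run tells you nothing about dlt.

The frozen half isn't worth plating for data if it is homogenate, because the killing has already happened and any survivors would give a biased ratio. If it is intact flies, rinse a few in 0.5% sodium thiosulfate and plate them, but treat the counts as qualitative, since freezing may hit the mutant harder.

Ask the student to walk you through the rinses and bleach timing. To confirm carryover, add about 10,000 parent CFU to 100 µL each of thawed homogenate and PBS, wait 15 minutes and plate dilutions. Killing only in the homogenate supports it, although survival doesn't exclude it, because fly debris consumes bleach.

For the repeat, use 10% household bleach for 30 to 60 seconds, a thiosulfate rinse and three sterile PBS washes, then move the flies to a fresh bead tube. A brief 70% ethanol wash followed by PBS also works. Plate the last wash, and include parent-fed flies washed only in PBS. If those are also empty, look at whether the flies fed or the bead beater overheated the samples.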